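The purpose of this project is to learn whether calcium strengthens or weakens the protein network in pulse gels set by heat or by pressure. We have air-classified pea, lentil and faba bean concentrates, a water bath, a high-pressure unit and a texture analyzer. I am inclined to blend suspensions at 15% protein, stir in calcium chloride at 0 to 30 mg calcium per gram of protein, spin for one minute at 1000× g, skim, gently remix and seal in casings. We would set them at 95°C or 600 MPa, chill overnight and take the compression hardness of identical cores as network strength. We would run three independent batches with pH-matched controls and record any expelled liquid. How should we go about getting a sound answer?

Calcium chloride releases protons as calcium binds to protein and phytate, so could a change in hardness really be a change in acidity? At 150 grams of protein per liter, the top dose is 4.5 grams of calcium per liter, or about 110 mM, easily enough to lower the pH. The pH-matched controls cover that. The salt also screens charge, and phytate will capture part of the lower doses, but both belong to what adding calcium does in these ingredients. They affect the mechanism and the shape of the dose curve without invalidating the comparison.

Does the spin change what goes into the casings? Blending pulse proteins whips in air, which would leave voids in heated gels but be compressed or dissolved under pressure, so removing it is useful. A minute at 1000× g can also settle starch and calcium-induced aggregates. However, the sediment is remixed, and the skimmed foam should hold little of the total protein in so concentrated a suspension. The solids should therefore be preserved, but has the air actually left? If calcium aggregates protein before the spin, it may also stiffen the suspension enough to hold bubbles. The calcium-free control could be cleared while the high doses stay aerated, and a core full of holes fails easily whatever its network is like.

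I cannot establish from the speed and time alone that this happens. Limited experimental evidence suggests that brief spinning and skimming can leave air behind once calcium is present. Heating coarsens it and pressure shrinks it, which can imitate opposite effects of calcium in the two processes. Slicing a trial gel from each process at zero and top dose would show the voids.

I would run the three batches with the pH and liquid controls, adding cross-section photographs and small-strain modulus measurements for every treatment. I would infer a weaker network only where modulus and hardness both fall without extra voids. I am confident hardness alone is ambiguous, though unsure how much softening air will explain.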